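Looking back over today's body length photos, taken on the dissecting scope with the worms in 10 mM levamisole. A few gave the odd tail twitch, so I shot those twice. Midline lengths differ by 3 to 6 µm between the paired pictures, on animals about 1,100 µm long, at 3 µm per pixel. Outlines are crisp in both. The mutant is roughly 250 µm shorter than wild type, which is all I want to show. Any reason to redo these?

No, there's no reason to redo them. Your paired pictures differ by one or two pixels, or about 0.3 to 0.5% of body length, which is what you'd expect just from tracing the same midline twice. The 250 µm difference you want to show is more than 40 times the largest discrepancy, and the crisp outlines tell you the twitches didn't blur the exposures.

For animals you shot twice, average the two lengths or always take the first, so that each worm counts once. Then plot the individual lengths for each genotype and report the difference in means with its 95% confidence interval and the number of animals.

Levamisole contracts the body wall muscle, so your absolute lengths may be somewhat shorter than published values from relaxed worms. With both strains treated the same way, that's fine for this comparison. Just give the concentration in the methods and go ahead with the figure.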